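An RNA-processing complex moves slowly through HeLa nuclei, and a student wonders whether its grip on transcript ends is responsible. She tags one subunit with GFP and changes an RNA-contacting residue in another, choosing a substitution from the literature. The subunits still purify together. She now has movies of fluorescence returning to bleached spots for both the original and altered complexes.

With rapid exchange, apparent diffusion is approximately D = D₀/(1 + R + P). Here D₀ describes free diffusion, while R and P are bound-to-free ratios for anchored RNA and slow protein partners. Reducing either ratio raises D, and normal assembly measures neither.

Attributing faster recovery to R therefore requires unchanged P, so compare endogenous partners, especially RNA polymerase II, per purified complex. Interpreting unchanged recovery requires R to be abolished, so verify lost binding and dependent processing in this construct. With both conditions met, normal mobility suggests that RNA binding contributes little.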